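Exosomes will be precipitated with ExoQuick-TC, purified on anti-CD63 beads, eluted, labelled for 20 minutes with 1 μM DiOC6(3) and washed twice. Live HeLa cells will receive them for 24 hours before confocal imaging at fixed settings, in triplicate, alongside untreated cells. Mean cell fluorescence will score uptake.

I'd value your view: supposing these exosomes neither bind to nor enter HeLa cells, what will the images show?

The detail that stands out is the dye. DiOC6(3) is a membrane-permeant cation with six-carbon chains, normally used to stain mitochondria and endoplasmic reticulum in live cells. Unlike DiI or DiO, whose eighteen-carbon chains anchor them in a bilayer, it moves readily between membranes and water.

For that to matter, enough dye must survive the washes and then leave the vesicles, and both are likely here. Two washes remove most free dye, but the exosome membranes carry a concentrated reservoir into the well. Dilution into medium lets it escape, probably within minutes to hours, well inside your 24-hour incubation. The cells offer far more membrane than the exosomes do, and their membrane potentials draw the cation inward. Even low nanomolar concentrations can stain mitochondria. CD63 purification improves the identity of the vesicles but does nothing to hold the dye in them.

**The treated cells will therefore very probably be fluorescent, even with no binding or entry.** I would expect green staining across most cells, in a mitochondrial pattern, perhaps with some reticular and perinuclear signal. Brightness will depend on the exosome dose. Untreated cells will show only autofluorescence, so mean fluorescence will report apparent uptake, and the triplicates will reproduce it.

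I would switch to a covalent protein label, such as an Alexa Fluor NHS ester followed by size-exclusion cleanup, or use exosomes carrying CD63-GFP. Include a dye-only preparation taken through the same steps, compare short incubations at 4 °C and 37 °C, and use z-stacks with a surface marker to locate internal puncta. To check the present protocol, incubate labelled exosomes in medium at 37 °C, remove them by ultrafiltration and give cells the filtrate. Staining from that would demonstrate dye transfer. As designed, the experiment cannot distinguish uptake from its absence.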